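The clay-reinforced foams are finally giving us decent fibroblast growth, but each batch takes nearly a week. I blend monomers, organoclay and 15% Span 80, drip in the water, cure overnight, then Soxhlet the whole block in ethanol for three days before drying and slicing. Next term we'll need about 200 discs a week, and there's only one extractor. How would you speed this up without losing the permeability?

Slice first, then wash the discs. Extraction time scales roughly with thickness squared, so a 2 mm disc should clear in hours where a block takes days. Your emulsion and cure stay the same, so the pore structure should too, and removing the moulded skin helps the ethanol get in.

Cut the cured block while it's still wet, working in a hood because of residual monomer. If it's too soft or greasy, rinse it in ethanol first. Casting rods at the final diameter also saves punching. Give the discs two 30 minute ethanol rinses to remove most of the water, then Soxhlet overnight, loosely stacked in a mesh basket. Dry under vacuum at about 40 °C to constant mass. That makes about three days in all, and 200 discs of 10 by 2 mm total only about 30 mL, so one or two loads in a medium extractor should cover the week.

If the extractor is still the bottleneck, use jars on a shaker, with at least 20 volumes of ethanol at 40 °C and five or six changes, an hour or two apart. Should a greasy residue persist, try isopropanol or acetone, checking a few discs for swelling and cracks. If you don't need dry weights, you can also skip drying and go straight through 70% ethanol into sterile PBS, which saves rewetting.

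I'd leave the Span 80 at 15%. Reducing it might shorten the wash, but it helps open the windows between pores, and foams stabilized mainly by clay tend to be closed. Keep the overnight cure as well, since shortening it risks leaving more monomer.

Before switching, split one block between the old and new routes, pulling discs after 6, 16 and 24 hours of extraction. Choose the shortest time at which further washing removes no more mass, then confirm that water flow and fibroblast growth over a week match your current discs. The cells may notice residues that the balance misses.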